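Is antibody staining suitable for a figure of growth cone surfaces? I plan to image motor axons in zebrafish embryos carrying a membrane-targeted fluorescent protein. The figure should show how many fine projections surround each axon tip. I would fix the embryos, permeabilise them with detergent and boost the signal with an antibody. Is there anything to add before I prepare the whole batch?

Fixing and staining gives bright axons, but good-looking axons do not guarantee that their finest projections remain visible. In adult fly s-LNv clock neurons, many filopodia can disappear after such treatment. Your fish may behave similarly, so take a cheap look first.

Image the membrane reporter's native fluorescence in a few living embryos. Then score the same tips blind after fixation alone and after detergent and staining, with unfixed controls imaged at matching times. If the projections persist, keep your protocol. If they drop out only in processed embryos, make the figure from live images.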